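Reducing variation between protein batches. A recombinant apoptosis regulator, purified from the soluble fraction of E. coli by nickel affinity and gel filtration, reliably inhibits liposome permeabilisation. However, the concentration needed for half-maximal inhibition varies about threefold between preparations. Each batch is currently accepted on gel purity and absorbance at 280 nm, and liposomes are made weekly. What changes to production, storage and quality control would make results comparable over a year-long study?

The likeliest cause is a varying active fraction, but weekly liposomes could contribute. Test several batches on one liposome preparation, then one batch across several preparations.

1. Make one pooled lot for the year if possible, fixing induction conditions and keeping only the monomer peak.
2. Flash freeze single-use aliquots with 10% glycerol and reductant, store at −80 °C, and spin after thawing.
3. Check intact mass, aggregation and A260/A280 (about 0.6), then measure the active fraction by stoichiometric ligand titration. If your protein is tail-anchored, like Bcl-xL, E. coli can clip the anchor, lowering potency on membranes while gels and ligand binding look normal. If weaker batches show more clipping by mass, try purifying from inclusion bodies.
4. Standardise lipid lots, extrusion and liposome age, and measure phospholipid concentration. Reserve single lots of the pore-forming protein and activator too, since their activity shifts the IC50.
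5. Include a reference batch on every plate and report relative potency, accepting new batches within about 1.5-fold over three runs.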